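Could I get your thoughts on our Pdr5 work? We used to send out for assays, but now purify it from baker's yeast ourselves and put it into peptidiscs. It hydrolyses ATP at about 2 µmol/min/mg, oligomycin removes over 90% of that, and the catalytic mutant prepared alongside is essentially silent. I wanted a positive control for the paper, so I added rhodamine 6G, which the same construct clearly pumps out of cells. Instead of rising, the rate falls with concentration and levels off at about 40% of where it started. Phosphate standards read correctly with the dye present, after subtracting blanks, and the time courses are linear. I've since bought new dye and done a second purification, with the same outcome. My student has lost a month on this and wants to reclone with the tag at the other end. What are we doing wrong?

You are almost certainly doing nothing wrong, so don't reclone. Pdr5 is known for high basal ATPase activity that substrates fail to stimulate, and several, including rhodamine 6G, inhibit it. Your rate, oligomycin sensitivity and silent mutant already provide the controls you need.

To finish the paper:

1. Fit the rhodamine data from both purifications with a free lower plateau, and report the half-maximal concentration and residual activity alongside published Pdr5 results.
2. Present the cell efflux as evidence that the tagged construct transports.
3. If reviewers want transport in vitro, follow ATP-dependent rhodamine 6G quenching in plasma membranes, comparing wild type and mutant, since peptidiscs have no compartment to fill. An ATPase titration in those membranes would also show whether peptidiscs alter the response.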